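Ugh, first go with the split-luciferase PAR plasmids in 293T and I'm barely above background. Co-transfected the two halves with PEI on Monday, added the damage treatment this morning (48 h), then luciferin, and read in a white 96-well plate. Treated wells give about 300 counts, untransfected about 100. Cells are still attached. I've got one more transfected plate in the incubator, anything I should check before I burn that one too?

My best bet is too little reporter expression or, if you used peroxide, too high a dose. Hundreds of micromolar can suppress the light from WWE-based firefly sensors. Check any undamaged transfected wells: near 100 means you may have a real but dim response, near 300 means no net induction, and well above 300 suggests suppression.

Before using the last plate:

1. Confirm the luciferase. Firefly needs D-luciferin, about 150 µg/mL for live cells, whereas NanoBiT needs furimazine. Use a fresh aliquot, and check that you transfected a complementary pair.
2. Set the reader to no emission filter, high gain and 1 to 2 seconds per well. Test it and the substrate with any cells expressing the intact luciferase.
3. Give half the wells a PARG inhibitor if available, such as 1 µM PDD00017273 for an hour, so PAR accumulates.
4. Add luciferin 15 minutes before damage and take a baseline. Then try fresh peroxide or 0.01% MMS, reading every two minutes for an hour alongside vehicle. Start with a few wells to spare the rest, using 25 to 50 µM peroxide, then titrate in twofold steps, since the best dose in 293T may differ.

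If damage plus PARG inhibitor stays flat, lyse the spare wells and blot for both halves. Next time, include a GFP well to check the PEI (most 293T cells should be green) and an olaparib control to confirm that the signal depends on PARP.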